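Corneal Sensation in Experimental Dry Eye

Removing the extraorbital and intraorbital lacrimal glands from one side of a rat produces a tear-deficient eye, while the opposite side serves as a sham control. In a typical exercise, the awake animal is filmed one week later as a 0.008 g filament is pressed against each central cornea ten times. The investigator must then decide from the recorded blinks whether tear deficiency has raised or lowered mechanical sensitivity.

Counting every blink around a touch can reverse the answer. At this stage, dry eyes may blink less than controls under pressure but frequently on release, so the total suggests hypersensitivity. Instead, mark the frames where the tip meets and leaves the cornea. Calculate sensitivity as the percentage of valid applications in which closure begins between them. Separately calculate the percentage with a blink only immediately after removal, and report both scores and their sum. Evidence for the reversal is limited, so check whether the pressure and summed scores disagree in your own animals.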